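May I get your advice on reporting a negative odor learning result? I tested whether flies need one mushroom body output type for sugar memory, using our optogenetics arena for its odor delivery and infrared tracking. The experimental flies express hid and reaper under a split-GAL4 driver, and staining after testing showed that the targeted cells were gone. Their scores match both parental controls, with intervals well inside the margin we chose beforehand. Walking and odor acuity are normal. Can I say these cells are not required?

Your cells were removed genetically, and you confirmed their absence. A null calls for retesting in dimmer light when an opsin does the manipulating, since effects at low doses can disappear at full brightness. Here light drives nothing, so there is no light dose to vary, whichever arena you used.

Go ahead with the usual equivalence analysis. Report the difference from each parental control, its confidence interval and your preset margin, together with the staining. You can conclude that flies do not require these cells for sugar memory under your assay conditions.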